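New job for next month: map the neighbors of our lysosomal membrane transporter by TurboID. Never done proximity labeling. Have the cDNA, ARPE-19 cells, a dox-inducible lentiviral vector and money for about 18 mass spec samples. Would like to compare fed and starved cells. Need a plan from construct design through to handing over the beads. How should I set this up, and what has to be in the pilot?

I'd fuse V5-TurboID to a cytosolic end of the transporter through a 10 to 15 residue flexible linker, since the enzyme works poorly in the acidic lumen. Keep clear of dileucine and tyrosine sorting motifs, and try both ends if both are cytosolic. Make a matching lysosomal control, such as TMEM192-TurboID, to distinguish your neighbors from the general lysosomal surface.

Spend 16 samples on bait and control, fed and starved, with four independent replicates each. Use the other two for pilot runs of induced and uninduced bait. Transduce at an MOI around 0.3, select pools, and allow about eight weeks overall.

The pilot needs to settle these points:

- Titrate dox from 10 to 500 ng/mL for 24 hours. Choose the lowest dose giving LAMP2 colocalization without ER buildup, and match the control's expression.
- Try 50 and 500 µM biotin for 10, 30 and 60 minutes. Take the shortest pulse giving a streptavidin blot smear clearly above no-dox and no-biotin controls.
- Start with one to two hours of amino acid starvation, confirmed by loss of phospho-S6K. Use dialyzed serum in both arms to equalize biotin, label at the end, and check that bait levels hold.
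- Do a trial pulldown, checking bait recovery and depletion of biotinylated protein from the flow-through.

For the real experiment, start with one 15 cm dish per sample. Wash five times in ice-cold PBS, because free biotin competes for beads, and lyse in RIPA with protease inhibitors. Bind 1 to 2 mg protein to about 100 µL magnetic streptavidin slurry overnight at 4°C. Wash twice with RIPA, once with 1 M KCl, then briefly with 0.1 M sodium carbonate and 2 M urea. Finish with four washes in 50 mM ammonium bicarbonate, changing tubes to leave detergent behind.

Agree on the handover buffer and on-bead digestion with the facility beforehand, and process each replicate's four conditions together.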